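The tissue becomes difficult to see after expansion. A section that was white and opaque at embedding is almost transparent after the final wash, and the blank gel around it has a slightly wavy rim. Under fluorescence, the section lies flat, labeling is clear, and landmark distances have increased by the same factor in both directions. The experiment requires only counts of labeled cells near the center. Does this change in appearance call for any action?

No, this is normal. Digestion and swelling leave the tissue mostly water, so it scatters very little light. A slightly wavy rim in the blank gel won't affect central counts when the section is flat, clearly labeled and evenly expanded, so go ahead and count.

If the section is hard to find, locate it by fluorescence at low magnification. If you report cell density, remember to convert the area or volume back to its original size.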